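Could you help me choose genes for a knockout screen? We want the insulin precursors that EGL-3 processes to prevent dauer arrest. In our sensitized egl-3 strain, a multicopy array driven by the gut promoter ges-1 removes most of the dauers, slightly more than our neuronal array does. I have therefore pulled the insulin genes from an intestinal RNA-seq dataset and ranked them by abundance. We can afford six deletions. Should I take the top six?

Keep neuronal insulins on the list, because a gut-only filter could discard the real substrates. Transgenic EGL-3 can sometimes rescue from a tissue that does not detectably make them, possibly by meeting precursors after secretion. Support for this is limited, and other phenotypes are rescued from specific neurons but not from gut, so check your strain before ordering.

First, compare expression from your arrays, since the gut's advantage could reflect dose. Add a muscle line and score it against its non-transgenic siblings. Muscle normally lacks EGL-3, so rescue from there would suggest action at a distance.

Next, delete endogenous egl-3 separately in gut and neurons in the sensitized background, and repeat the rescues at single copy. This identifies the source the animal normally depends on.

Choose your six using the insulins' own expression patterns and evidence that they oppose dauer entry, drawing on both tissues. Cross each deletion into the gut-rescued strain and look for loss of rescue, combining deletions if they seem redundant. Confirm cleavage by blotting tagged candidates beside enzyme-null and uncleavable controls.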